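Dear student,

Any treatment that takes a sample apart may dislodge more than intended, and whatever falls off looks as though it never belonged. Biochemists split ribosomes by removing magnesium with EDTA, for example. This also slackens the ribosomal RNA and frees some proteins, so an authentic component such as RPS10 turns up far from its subunit. Where it lands reflects the treatment, which bears on your scheduling.

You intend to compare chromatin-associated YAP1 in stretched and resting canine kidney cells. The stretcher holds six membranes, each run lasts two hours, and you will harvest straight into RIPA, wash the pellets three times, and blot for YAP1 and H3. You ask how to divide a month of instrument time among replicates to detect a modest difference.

RIPA, like EDTA, can release a real component. YAP1 is attached through other proteins and may leave while H3 remains. Every replicate would then read low, and you could become quite confident that stretching does nothing. Reports of such loss are inexplicably mixed, and I can only suspect it in dog cells.

So spend the first week on a pilot, with and without crosslinking, in both conditions. Ribosome workers can switch markers, but you must keep YAP1 itself in place. Treat rinsed, intact cells with fresh 1 mM DSP in PBS for 30 minutes, then 30 mM Tris for 15. Extract in 6 M guanidine buffer, rinse five times, and reverse the links with DTT at 70°C for 10 minutes. Confirm actin depletion, and compare with your RIPA pellets and matched immunofluorescence. Ordinary fractions that agree with imaging will serve for nuclear localization, but calculate your chromatin replicates from the scatter among crosslinked samples.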